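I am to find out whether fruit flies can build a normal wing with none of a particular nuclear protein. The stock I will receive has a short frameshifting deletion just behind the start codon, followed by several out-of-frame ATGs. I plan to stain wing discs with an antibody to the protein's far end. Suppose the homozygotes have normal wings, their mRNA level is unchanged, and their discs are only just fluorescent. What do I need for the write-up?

Ordinarily I would turn down the display until the mutant discs looked black, but that assumes the absence I am supposed to demonstrate. The message is still there, and so is nearly all the coding sequence. Mouse Ki-67 mutants of this kind can make a little protein, and intervening out-of-frame ATGs are no guarantee against it. I don't know whether my fly gene behaves that way, so I must check.

I will record the fluorescence as unresolved and remove only background measured independently. Discs without primary antibody won't tell me about its cross-reactions. Nor would I trust a failure to find peptides as proof of absence.

Since the question says "none", I need a separate allele lacking the whole coding region. I will verify the locus in case it is rearranged, confirm that the transcript is gone, and overexpose the normally brightest part of the disc. Then I will stain wild type, frameshift and null together. Only a match with the null lets me call the fluorescence background.

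Until I have scored wings in that null, I will write "strongly depleted".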